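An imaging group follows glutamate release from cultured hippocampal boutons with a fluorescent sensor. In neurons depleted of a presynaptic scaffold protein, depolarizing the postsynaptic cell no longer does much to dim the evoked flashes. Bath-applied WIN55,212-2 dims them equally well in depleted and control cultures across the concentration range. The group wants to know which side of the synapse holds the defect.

Within the sensor's linear range, flash amplitude tracks release, which CB1 suppresses through a saturable pathway. An agonist at concentration A occupies a fraction p = A/(K + A) of receptors, where K is its dissociation constant. Let τ combine receptor number and coupling efficacy, and let M be the pathway's ceiling. Then inhibition is Mτp/(1 + τp), giving:

maximum = Mτ/(1 + τ)

EC50 = K/(1 + τ)

When τ is large, as for WIN, halving it barely changes the maximum. When τ is small, the maximum nearly halves. Partial agonists therefore expose losses sooner.

The model also predicts that simple receptor loss shifts WIN rightward. In practice, even WIN's EC50 can hold while endocannabinoid signaling collapses, so coupling may change differently for each ligand. Each must therefore be measured.

1. Image sister cultures in about 0.1–10 µM 2-AG, adjusting until both curves level off. Supplying the endocannabinoid removes synthesis from the question.
2. Repeat with the partial agonist THC at 0.01–1 µM, and with WIN. Evoke release at 0.1 Hz, because faster stimulation erodes partial agonist effects.
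3. Convert amplitudes to 100 × (1 − drug ΔF/F ÷ baseline ΔF/F). Compare logistic EC50s and maxima, or use two-way ANOVA over shared concentrations if responses are too small to fit.
4. If 2-AG is weaker, retest a submaximal concentration with 1 µM JZL184. Longer-lasting suppression after depolarization verifies the block, and a remaining deficit argues against accelerated breakdown.
5. Probe specificity with partial and full A1 agonists, using 30 nM capadenoson and 10 nM cyclopentyladenosine.

Diminished 2-AG and THC effects indicate impaired CB1 function, without establishing receptor loss. Three normal curves point toward endocannabinoid supply. Inhibitory boutons can carry more CB1 and need their own assay. Support comes from sparse electrophysiology, with mixed findings elsewhere, so verify the pattern in a few patched cells.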